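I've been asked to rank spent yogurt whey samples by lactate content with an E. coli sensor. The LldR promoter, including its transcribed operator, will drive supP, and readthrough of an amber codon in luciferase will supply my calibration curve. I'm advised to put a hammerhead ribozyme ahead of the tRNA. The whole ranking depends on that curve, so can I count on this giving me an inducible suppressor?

Yes. For supP under this promoter in E. coli, the ribozyme has been used successfully and gives inducible readthrough. Without it, the tRNA sits directly against the transcribed operator and can be completely inactive, despite RNase P's ability to remove ordinary leaders. I would have no curve, and lactate-rich whey would look like my blank.

I need to get the junction exact. The hammerhead goes after the operator, and it must cleave immediately before the first nucleotide of supP, so I'll match its 5′ arm to pair with the opening bases of the tRNA. Substituting a natural leader would mean trading a working fix for an unestablished one.

That yes covers getting an active, inducible suppressor. The useful concentration range still has to come from my standards. Host choice matters for the weakest samples, because uninduced readthrough remains substantial in cells lacking release factor 1.

I'll build the ribozyme version in a strain with normal release factors, and run lactate standards and an uninduced blank beside the whey.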